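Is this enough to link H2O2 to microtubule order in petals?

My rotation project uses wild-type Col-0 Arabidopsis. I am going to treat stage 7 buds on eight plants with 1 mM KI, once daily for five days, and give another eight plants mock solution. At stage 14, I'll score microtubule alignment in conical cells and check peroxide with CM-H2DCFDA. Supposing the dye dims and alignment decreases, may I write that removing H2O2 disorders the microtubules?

That sentence would go too far, and you need a superoxide stain as well. On your schedule, KI reduces microtubule alignment, but it also raises the dihydroethidium (DHE) superoxide signal in the petal epidermis. Your peroxide dye would miss that second change.

The evidence for the rise consists of images from a single dye, without quantification. Results also differ between labs: in ROS-overproducing mutant or pathogen-exposed Arabidopsis roots, KI lowers superoxide staining by nitroblue tetrazolium (NBT). Why they differ is unsettled, so measure the direction in your flowers as part of the experiment.

1. Collect stage 14 petals from several plants in each group. Divide them into separate samples for the two dyes, in 50 mM PBS, pH 7.4.
2. For superoxide, incubate in 40 µM DHE for 30 minutes. Excite at 514 nm and collect at 520–600 nm.
3. For H2O2, incubate in 10 µM CM-H2DCFDA for 30 minutes and wash three times in PBS. Excite at 488 nm and collect at 500–570 nm.
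4. Use identical imaging settings for mock and KI petals within each dye.
5. Measure matching epidermal regions in ImageJ and compare each signal with its mock. Treat the values as relative oxidation, since neither probe is fully specific.
6. Confirm any DHE shift with NBT. The rise might reflect tissue stress or the loss of a brake that H2O2 puts on superoxide production, but altered dye uptake or oxidation would look the same.

Should only the peroxide signal fall, H2O2 loss becomes a more plausible cause, which you would confirm with a second scavenger. With your design, though, expect DHE to go up as CM-H2DCFDA goes down. Staining cannot tell you which change affects the microtubules, so once NBT agrees, write that KI reduces alignment while lowering the H2O2 signal and raising the superoxide signal.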